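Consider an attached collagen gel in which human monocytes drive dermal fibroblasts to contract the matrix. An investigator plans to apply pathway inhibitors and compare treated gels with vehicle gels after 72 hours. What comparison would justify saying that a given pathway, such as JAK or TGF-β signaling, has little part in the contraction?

Final contraction accumulates while both cells and drug exposure can change. Write it as C(t), where t is the hour of addition. Inhibition is then I(t) = 1 − C(t)/V(t), with V the matching vehicle contraction.

Testing only at the start assumes I(0) ≥ I(24). That holds here for 5 µM SB-505124, which blocks TGF-β receptors and works early but not late. For the JAK inhibitor tofacitinib at 1 µM, I(0) is small and I(24) large, for reasons still unknown. Neither value predicts the other. Therefore measure both before excluding a pathway, and give tofacitinib at 24 hours.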